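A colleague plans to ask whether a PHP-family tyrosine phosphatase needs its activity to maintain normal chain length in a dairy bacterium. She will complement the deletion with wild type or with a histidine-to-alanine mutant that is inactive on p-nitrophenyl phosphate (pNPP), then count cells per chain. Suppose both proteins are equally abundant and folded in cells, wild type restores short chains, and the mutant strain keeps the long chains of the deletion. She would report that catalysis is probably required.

Most people would take the pNPP result at face value and attribute the long chains to lost catalysis. Here that is the right reading.

A negative result on pNPP can mislead when the mutant rescues. Some mutants that do nothing to artificial substrates still act on their natural target, as Php1 H64A does on the kinase Ptk1 in vitro. Rescue by such a protein could be credited to scaffolding when leftover activity was responsible. Anyone making that claim must first show that the mutant leaves its partner phosphorylated under conditions where wild type strips it.

In her scenario, however, the mutant strain looks like the deletion. Even if the protein retained some activity on its target, that activity would be too little to restore chain length, and her argument would be unchanged. Rescue by wild type shows that the complementation works, and the mutant's normal abundance and folding deal with the obvious alternative explanations.

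She should go ahead without an additional substrate assay and, given that outcome, report that normal chain length probably requires catalysis.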